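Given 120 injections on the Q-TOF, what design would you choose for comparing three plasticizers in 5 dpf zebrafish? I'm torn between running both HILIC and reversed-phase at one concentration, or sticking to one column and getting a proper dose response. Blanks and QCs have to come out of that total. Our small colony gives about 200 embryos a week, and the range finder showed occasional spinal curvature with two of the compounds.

I'd choose one column and the dose response, since trends help separate specific effects from general sickness. Use reversed-phase for the lipid changes plasticizers often cause, or HILIC if central metabolism is your question.

- Run three doses per compound with eight replicates, plus 16 shared vehicle controls, totaling 88 injections.
- Spend the remainder on 6 pilot injections, 6 conditioning injections, 12 pooled QCs, 4 blanks and 4 MS/MS runs.
- Use one larva per replicate, extracted in 500 µL, which can match a pool's coverage on a sensitive Q-TOF. This varies between labs, so pilot three singles against three pools of ten. If singles lose coverage, collect pools weekly for eight weeks.
- Expose about 16 embryos per dose in individual wells, split over two weeks with same-clutch controls.
- Space doses threefold, with the highest around where curvature appeared. Score each larva and include curved and normal ones, whose differences pooling would hide.

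Expose in glass with matched DMSO, at most 0.1%. Store at −80 °C, run everything together randomized within week, and save leftover extract for the second column.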